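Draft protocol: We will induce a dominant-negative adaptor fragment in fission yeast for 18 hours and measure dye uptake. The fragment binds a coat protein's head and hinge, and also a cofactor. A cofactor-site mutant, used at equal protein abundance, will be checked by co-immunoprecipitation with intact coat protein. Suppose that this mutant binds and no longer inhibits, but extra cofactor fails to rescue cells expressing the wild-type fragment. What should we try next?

Comments: Mutant instability would be most readers' first concern, but equal abundance covers it.

Look instead at the binding control, which either of two contacts could satisfy. Wherever a substitute can sustain an outcome, real losses go unnoticed. Budding yeast lacking mitochondrial fission, for instance, still keep aggregates in the mother cell, because fused mitochondrial nets trap them instead.

Your hinge contact might be hiding a broken head contact, or vice versa, sending you after the wrong partner. This needs checking, since an intact partner can mask the loss of one site: Alix Bro1-V I212D binds whole Gag, but not Gag lacking p6.

1. Make coat proteins lacking the head or the hinge, and confirm their expression.
2. Co-immunoprecipitate each, beside intact protein, with both fragments from the uptake assay.
3. If a contact disappears along with cofactor binding, report that either or both may be required. Pursue the cofactor alone only if both contacts survive.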